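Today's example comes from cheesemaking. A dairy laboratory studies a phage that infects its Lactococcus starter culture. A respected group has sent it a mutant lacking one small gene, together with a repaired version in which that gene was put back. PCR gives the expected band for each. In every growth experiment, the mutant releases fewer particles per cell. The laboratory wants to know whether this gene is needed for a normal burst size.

Before answering, sequence the whole genomes of both lysates used. Even a respected group's pair can be correct at the target yet differ by a dozen or more protein-altering mutations, because picking plaques fixes stray variants and passage adds others. That figure comes from limited herpesvirus evidence, so check your own phages. Local PCR misses such differences, and replicates reproduce their effects. Align both read sets to one reference and compare the variants. If only the deletion separates them, credit the deletion. Otherwise, rebuild the pair from one clone, resequence and measure again.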